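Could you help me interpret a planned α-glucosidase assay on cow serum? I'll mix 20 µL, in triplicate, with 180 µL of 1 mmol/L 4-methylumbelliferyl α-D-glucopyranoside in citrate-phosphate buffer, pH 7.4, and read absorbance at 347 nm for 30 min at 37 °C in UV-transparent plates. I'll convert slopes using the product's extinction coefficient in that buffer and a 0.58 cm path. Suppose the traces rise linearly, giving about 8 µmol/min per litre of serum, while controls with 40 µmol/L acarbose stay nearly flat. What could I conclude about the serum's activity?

The reading at 347 nm responds to released 4-methylumbelliferone, which at pH 7.4 is a mixture of neutral and ionised forms. Using an extinction coefficient measured in the same buffer accounts for that mixture. After tenfold dilution of the serum, the stated activity corresponds to 0.8 µmol/L per minute in the well, or 24 µmol/L over the run. With a rough coefficient of 6,000 per molar per centimetre, absorbance rises by about 0.08, which is modest but readily measured kinetically. Less than 3% of the substrate is consumed, consistent with linear traces.

The uncleaved substrate shares the coumarin ring and could contribute absorbance. However, the glucoside peaks near 317 nm and has only a weak tail at 347 nm. At 0.9 mmol/L, that tail may give a background of up to a few tenths, which leaves the reader in its working range and does not itself create a slope. Each cleavage does remove one substrate molecule, so the exact conversion uses the difference between the two coefficients. Substrate would have to absorb half as strongly as product to cause a twofold error, whereas the likely underestimate is roughly a tenth or less. The absorbance of a substrate-only well gives the correction.

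Developing turbidity or spontaneous hydrolysis could also produce a rising trace. If either were responsible and no enzyme were present, the acarbose wells would rise just as quickly. Their flatness excludes both as major contributors. Acarbose also inhibits amylase, but amylase acts poorly on this single-glucose substrate.

The serum therefore contains genuine, acarbose-sensitive α-glucosidase activity of about 8 U/L at pH 7.4 and 37 °C with 0.9 mmol/L substrate. That figure describes activity under these conditions, without necessarily being the maximal rate or identifying the isoenzyme or its tissue source.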